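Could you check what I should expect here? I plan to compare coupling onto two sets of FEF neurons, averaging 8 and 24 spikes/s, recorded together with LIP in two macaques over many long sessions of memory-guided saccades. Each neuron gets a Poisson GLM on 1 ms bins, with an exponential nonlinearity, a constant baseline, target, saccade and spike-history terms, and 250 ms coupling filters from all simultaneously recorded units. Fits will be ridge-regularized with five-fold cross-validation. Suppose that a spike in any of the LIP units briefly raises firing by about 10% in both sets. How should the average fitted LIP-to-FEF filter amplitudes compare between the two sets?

The straightforward expectation is equal amplitudes. With an exponential nonlinearity, a coupling filter multiplies the firing rate, so a 10% rise corresponds to a filter value of ln(1.1), about 0.095, in either set.

Could the threefold rate difference make the faster neurons look more strongly coupled? They do gain more spikes, 2.4 versus 0.8 spikes/s during the effect, so a raw cross-correlogram would show a larger excess. In your model, however, each neuron's baseline absorbs its overall rate, with the two sets differing by roughly ln(3), and the coupling term is left to describe the proportional change. Both sets also receive the same recorded LIP inputs.

Rate does affect precision. For equal recording time, the slower neurons' estimates will have roughly 1.7 times the standard error, and ridge will shrink them somewhat more. That would produce a substantial gap if spikes were scarce, but even 8 spikes/s gives nearly 29,000 spikes an hour. As a rough example, an LIP unit firing at 15 spikes/s would be followed within 10 ms by over 4,000 of those, enough to estimate the gain to about two percentage points before any averaging across pairs and sessions. Differential shrinkage should therefore be minor.

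Expect the average LIP-to-FEF filters to have about the same amplitude in both sets, near 0.1 in log units or a gain of 1.1, with more scatter among the slower neurons.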